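A microscopist naturally assumes that a clearing solution only makes tissue easier to see through. Concentrated iohexol, however, also weakens the fluorescence of dyes such as Alexa Fluor 488, for unknown reasons, so good staining can look poor.

Membrane researchers place similar trust in the salt that balances their vesicles. Gold nanoparticles release trapped dye in saline but hardly at all in low salt, possibly because salt alters the membrane or the particles. We ask users to remember both, because anything present in bulk can become part of the measurement.

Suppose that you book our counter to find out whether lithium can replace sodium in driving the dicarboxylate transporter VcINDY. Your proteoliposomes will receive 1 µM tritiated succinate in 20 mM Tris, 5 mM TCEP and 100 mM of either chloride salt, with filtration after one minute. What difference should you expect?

Both arms contain an additive in several-thousandfold excess over substrate, enough for a poor ligand to matter. TCEP has three carboxylates to succinate's two, and probably binds the transporter despite its size. As with iohexol, your signal will fall, and as with saline, the result will belong to the medium. Expect both arms to lie near background, telling you nothing about lithium.

TCEP at 5 mM blocks VcINDY uptake, so please change the buffer before your session. With sodium, 0.5 mM TCEP or 5 mM β-mercaptoethanol leaves transport intact. Verify your choice with each ion against reductant-free and protein-free samples at the same final pH, and treat any other millimolar additive with two or more acidic groups as an inhibitor until you have titrated it.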